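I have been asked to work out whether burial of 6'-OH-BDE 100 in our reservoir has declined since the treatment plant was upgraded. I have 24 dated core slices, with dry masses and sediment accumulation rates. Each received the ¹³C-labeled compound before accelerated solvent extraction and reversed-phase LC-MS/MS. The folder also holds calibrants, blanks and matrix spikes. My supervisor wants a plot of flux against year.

Flux is concentration times accumulation rate, so I need sound integrations first. This compound and its label both partly turn into an unidentified OH-pentaBDE that elutes slightly earlier, and our extraction promotes that. If I integrate only where the calibrant elutes, weak slices could become nondetects and fake a decline.

I'll find the product by overlaying a matrix spike on a calibrant. Since sediment shifts retention, each injection's labeled trace will tell me where the pair sits. Native peaks count only with a coeluting labeled partner and the confirmation transition.

For every vial, R = (native parent + product areas)/(labeled parent + product areas). I'll regress calibrant R on the native/labeled concentration ratio for slope a and intercept b. Then ng/g = [(R − b)/a] × ng of label/g of dry sediment.

I'm assuming the two peaks respond similarly, which is unverified. I'll flag slices containing only product, or with different product shares between channels. Corrected values could still be nearly twofold low, so native spike and summed label recoveries go beside the plot.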